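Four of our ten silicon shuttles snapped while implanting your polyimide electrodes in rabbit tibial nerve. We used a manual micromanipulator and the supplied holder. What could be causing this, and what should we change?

The likeliest cause is that the shuttles are buckling before they penetrate. Rabbit tibial nerve has a tough epineurium and perineurium, and if the tip skates or the nerve rolls, the buckling load can fall as much as eightfold. I'd first open an entry point and check the shuttle's stiffness. These are the causes to consider, in order:

1. The shuttle is too flexible for the sheath. Deep dimpling and bowing before the break point to this. Slit the epineurium over the target fascicle, make a small perineurial pilot hole with a sharpened tungsten needle, and insert along the same path. Keep the unsupported length L as short as the mounting allows. Calculate the buckling load, π²EI/(KL)², where EI is bending stiffness, assuming a free tip (K = 2) rather than the usual pinned one (K = 0.7). It should exceed the penetration force with a safety margin, which takes about twice the thickness a pinned tip would need.

2. The nerve is rolling or sliding, which bends the silicon sideways. Fix the limb, support the nerve on a small platform, and steady it by the epineurium with minimal tension. Keep it moist, since drying toughens the sheath.

3. The shuttle is moving off axis. Check from two directions that the shank is parallel to the direction of travel, and never adjust laterally after contact. If turning the knob shakes the tip, stiffen the mount or use a hydraulic or motorized drive.

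4. The holder is stressing the silicon. Clean the seat, mount the shuttle flat, tighten only enough to prevent slipping, and leave slack in the electrode cable.

To tell these apart, examine the four broken shuttles and recall when each failed. A break before entry suggests buckling, even at the base if the tip slid. One at the tissue surface suggests nerve movement, and one at the base without bowing suggests misalignment or clamping. Breakage during withdrawal points to sideways loading or incomplete release, so let any temporary adhesive dissolve fully.

How much tips slip on this nerve is uncertain, so before the next rabbit, inspect the shuttles for chips and film a few insertions into fresh cadaver nerve at your surgical angle, starting around 0.1 mm/s. Back off as soon as a shank bows. If they still break through a pilot hole, send us the lot number, fracture photographs and video, and consider a thicker shuttle or a tungsten needle. Check the affected nerves for retained fragments, which could confound your results.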